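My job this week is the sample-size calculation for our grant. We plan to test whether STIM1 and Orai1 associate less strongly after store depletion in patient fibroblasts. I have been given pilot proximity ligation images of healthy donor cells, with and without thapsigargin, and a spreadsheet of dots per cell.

These dots arise when nearby antibody probes template a DNA circle that is amplified and labelled. As proteins cluster, dots may grow without becoming more numerous, so the spreadsheet could understate the response and inflate my sample size. Labs disagree about whether counts rise, for untested reasons, so I must check our pilot. I will extract count, integrated intensity and mean area (total area divided by count) at a fixed threshold. Whichever most reproducibly distinguishes treated from untreated controls becomes our prespecified endpoint, and its response and variability will inform my calculation.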